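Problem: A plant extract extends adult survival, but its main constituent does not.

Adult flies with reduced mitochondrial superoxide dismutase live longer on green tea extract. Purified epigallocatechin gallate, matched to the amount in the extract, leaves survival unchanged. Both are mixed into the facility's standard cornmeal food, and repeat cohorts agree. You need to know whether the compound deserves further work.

Most people first raise the dose or change the solvent. Either may add stress while leaving the cause in place. Standard food often contains nipagin (methylparaben), an antifungal that can damage mitochondria. Combined with a slightly toxic purified preparation, it may erase a benefit even though the extract works on identical food.

Check the recipe. If nipagin is listed, cook food with and without it, holding solvent constant. On each, test vehicle, compound and extract at the original doses in both impaired and healthy flies. Start with at least five vials of 25 per condition, replace food frequently and record microbial growth.

At a preselected age, calculate compound minus vehicle survival for each food. Subtract the gain with nipagin from the gain without it, estimating uncertainty across vials. A clearly positive difference indicates hidden benefit, whereas equal improvement everywhere indicates simple preservative toxicity. Extra deaths in healthy flies given the compound suggest adverse effects.

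This masking is documented in just one fly mutant, and its mechanism is unproven. If rescue remains absent, examine purity, dose, uptake and combinations.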